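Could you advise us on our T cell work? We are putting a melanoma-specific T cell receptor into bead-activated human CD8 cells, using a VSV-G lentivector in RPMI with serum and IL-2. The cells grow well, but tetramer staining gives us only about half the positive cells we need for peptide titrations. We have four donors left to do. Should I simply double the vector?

Low positive fractions like yours arise when few encounters between particles and cells end in entry, and doubling the vector seldom doubles the yield. Moderately viscous medium can help, possibly by prolonging receptor contact, though that explanation is unproven.

I would try methylcellulose at 3 centipoise. With primary NK cells and baboon-envelope (BaEV) lentivectors, you can expect a roughly five- to eightfold increase without obvious toxicity. That beats commercial enhancers, and combining them is no better. The envelope's receptor apparently must be present, but activated T cells express the one VSV-G uses. Evidence in T cells is still early, so start with one donor.

Use a viscometer at 37°C to establish which concentration gives 3 centipoise, allowing for the volume of cells and vector. Prepare that condition, one slightly on either side, and your current medium. Resist going much thicker, as the advantage shrinks. Test your present dose and a quarter of it, washing everything after 24 hours. Around day nine, choose whichever gives the most live tetramer-positive cells per microlitre of vector, and verify target killing.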